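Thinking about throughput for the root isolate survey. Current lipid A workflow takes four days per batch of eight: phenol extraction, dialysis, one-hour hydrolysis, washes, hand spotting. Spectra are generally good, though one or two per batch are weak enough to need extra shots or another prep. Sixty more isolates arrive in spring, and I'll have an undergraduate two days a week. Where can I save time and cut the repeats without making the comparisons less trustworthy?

Drop the phenol extraction and dialysis and work from whole cells. I'd use the El Hamidi microextraction: heat 10 mg dried cells in 400 µL isobutyric acid/1 M ammonium hydroxide (5:3) at 100 °C for two hours in the hood. Dilute the supernatant with water, freeze-dry, wash with methanol and extract into chloroform/methanol/water (3:1.5:0.25). Batches of 16 to 24 should take two days.

First compare both methods on eight previous isolates, including weak ones, since labile modifications may differ. Keep phenol extraction for stubborn strains.

To cut repeats, standardise growth and cell mass, freeze spare pellets and spot in triplicate. Try dilution or desalting before re-prepping weak samples. Persistently weak isolates may resist hydrolysis, so compare their treated and untreated LPS by silver-stained SDS-PAGE. If bands remain, increase time, acid and SDS stepwise, then confirm the spectrum by a second hydrolysis method.

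Have the undergraduate bank and weigh pellets. Randomise isolates across batches, include a reference strain in each and set your signal threshold beforehand.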